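When a response needs only part of the activity available, much of that activity can vanish unnoticed. Blood platelets given a little myosin inhibitor pull far more weakly, yet spread on glass into their usual shapes. A small amount of this motor's activity is probably all that a normal outline requires.

Honeybees trained on a scent mixture may likewise stick out their tongues equally often to each ingredient, despite having learnt some better than others. A strong scent probably triggers even a weak memory, since the differences emerge on dilution. Counting more platelets or bees would make neither readout more responsive.

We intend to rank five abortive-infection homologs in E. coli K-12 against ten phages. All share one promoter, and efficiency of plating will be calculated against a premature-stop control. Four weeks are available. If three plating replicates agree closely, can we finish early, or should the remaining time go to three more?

Like an outline or a tongue movement, a plaque can probably be produced with capacity to spare. A homolog that cuts progeny severalfold may leave counts intact in every replicate, and be confidently ranked too low.

Spend the time measuring multiplication in liquid for all fifty pairs, because repetition cannot correct plating's tendency to understate defense. First confirm that expression leaves growth unchanged, and pilot each phage, starting at 0.001 to 0.01 phage per cell for three hours. Choose a time when the control has amplified at least a hundredfold and is still rising. Then run three biological replicates, titering cell-free samples on a defense-free host. Rank homologs within each phage by log10(control yield/defended yield), with the plating results alongside.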